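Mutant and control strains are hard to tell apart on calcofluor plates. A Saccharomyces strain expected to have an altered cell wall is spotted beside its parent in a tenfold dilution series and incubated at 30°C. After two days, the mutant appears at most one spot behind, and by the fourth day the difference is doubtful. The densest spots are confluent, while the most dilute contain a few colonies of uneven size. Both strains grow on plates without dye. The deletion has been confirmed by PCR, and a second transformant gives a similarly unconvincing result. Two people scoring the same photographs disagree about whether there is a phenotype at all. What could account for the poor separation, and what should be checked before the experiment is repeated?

Most likely the calcofluor concentration is outside the range that separates these strains, and tenfold steps are too coarse for a modest difference. Two transformants behaving alike argues against a bad clone.

1. The dose may be wrong. Try 0, 5, 10, 25, 50 and 100 µg/mL. If the mutant should be sensitive, use the highest dose the parent tolerates well. If it should be resistant, use the lowest that clearly inhibits the parent.

2. The dye may be less active than intended. Calcofluor is light sensitive and precipitates in acidic medium, particularly unbuffered synthetic medium. Mix fresh stock thoroughly into agar at about 55°C, buffer to pH 6 with 50 mM MES, and store the plates dark for only a few days.

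3. The inoculum and scoring may hide the difference. Dense spots shelter cells from the dye, and slow growers catch up by day four. Match log phase cultures at OD600 0.1, vortex well, and spot 3 to 5 µL of threefold to fivefold dilutions on dry plates. Photograph at 36, 48 and 72 hours. Uneven colonies are common near an inhibitory dose, but if they also appear without dye, check for clumps or petites.

4. The phenotype may really be weak. Many wall mutants respond little to calcofluor, and a one spot lag could simply reflect slower growth, so compare against plain plates at the same time point.

The quickest check is one dose series with both transformants, the parent, resistant chs3Δ and a sensitive strain such as gas1Δ or slt2Δ. If the controls fail to separate, fix the plates. If they separate and the mutant tracks its parent throughout, it has little calcofluor phenotype under these conditions.

For the repeat, score coded images from three independent cultures by a rule agreed beforehand. If it remains borderline, count colonies with and without dye, or try 37°C, Congo red or Zymolyase sensitivity, which can reveal other wall defects.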